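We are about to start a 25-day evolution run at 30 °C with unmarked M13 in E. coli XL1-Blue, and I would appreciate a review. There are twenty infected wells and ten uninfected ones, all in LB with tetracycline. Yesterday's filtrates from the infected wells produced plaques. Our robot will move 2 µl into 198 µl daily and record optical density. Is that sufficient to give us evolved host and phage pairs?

The standard approach is to dilute infected cultures and trust inheritance, but M13 does not seem to reach every daughter. Most of your wells could be yielding no phage by day 25, even if infection helps growth at first. Tetracycline retains F′ without selecting for the phage.

Program one extra dispense. Each day, load a hundredfold dilution of uninfected XL1-Blue, grown overnight from the freezer in the same medium. Have the robot combine 2 µl of this with 196 µl of medium before adding 2 µl of yesterday's culture. Do this for all thirty wells. When the overnight densities match, newcomers form about 1% of the inoculum, so adjust their dilution if the densities differ. They probably maintain the phage by providing new infections.

That fraction is workable but has not been optimized, so check every well on days 5, 10, 15, 20 and 25. Spot 2 µl of cell-free filtrate on 0.7% top agar containing the ancestor, and test negative cultures for phage genes by PCR. Optical density cannot confirm a surviving pair, because hosts may keep growing quickly alone.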